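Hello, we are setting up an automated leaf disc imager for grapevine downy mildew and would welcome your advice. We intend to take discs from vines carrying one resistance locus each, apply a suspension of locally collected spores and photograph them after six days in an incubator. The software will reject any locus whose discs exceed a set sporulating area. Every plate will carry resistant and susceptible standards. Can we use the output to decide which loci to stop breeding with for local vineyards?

Before letting the software reject a locus, find out whether its verdict matches the vineyard's. Wheat common bunt shows the risk: against a single spore mixture, certain genes pass outdoors and fail after lengthy cold treatment and greenhouse growth. The standards behave properly and the scores correlate well all the same. Your discs could prove entirely faithful, but plate standards cannot demonstrate that.

For one season, test the genotypes you depend on, plus the susceptible standard, both as discs and as vines in a local experimental plot unprotected against downy mildew. Use one spore batch and similar numbers of vines. Fix the acceptable vineyard disease level beforehand, and check that the susceptible vines become well infected. Then record two verdicts per genotype and examine every disagreement.

Where they match, carry on with the imager, which can also provide rough rankings. Where only the discs fail, I would lean toward the vineyard result, repeat it next year and keep that locus stacked with other effective ones. Switch off automatic rejection for this first season.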